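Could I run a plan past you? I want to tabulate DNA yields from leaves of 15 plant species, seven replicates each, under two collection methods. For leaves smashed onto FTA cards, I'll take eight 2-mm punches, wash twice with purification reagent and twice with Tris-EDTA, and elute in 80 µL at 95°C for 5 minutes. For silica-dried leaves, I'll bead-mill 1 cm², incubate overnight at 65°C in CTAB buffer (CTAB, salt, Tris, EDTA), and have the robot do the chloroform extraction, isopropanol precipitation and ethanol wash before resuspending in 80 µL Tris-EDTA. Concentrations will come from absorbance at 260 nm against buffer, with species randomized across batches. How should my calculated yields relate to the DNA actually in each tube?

Your calculated yields will overstate the DNA, probably severalfold in many tubes, and by different amounts for each method and species.

Absorbance at 260 nm counts all nucleic acid, and I don't see an RNase step. Leaves commonly hold several times more RNA than DNA. Drying and a night at 65°C will fragment some of it, but the fragments still absorb, and many will stay in the aqueous phase and precipitate with isopropanol. So much of your CTAB signal could be RNA. The 260/280 ratio won't reliably warn you, since an RNA-rich extract still looks clean.

The cards go wrong differently. Eight small punches, briefly heated, will probably release only a few nanograms per microlitre or less, near the floor of a spectrophotometer. At that level, leftover card chemicals and leaf phenolics can supply much of the reading, and a buffer blank won't subtract them.

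Could the errors cancel in the comparison? I can't see how, because they have different sources, and RNA and phenolic content vary among species. Randomizing batches won't remove that, so even the rankings could be wrong.

I'd treat the CTAB extracts with RNase A and measure them with a DNA-selective fluorescent dye. Heat-eluted card DNA may be partly single-stranded, which such dyes underread, so for the comparison between methods I'd run qPCR on both extracts, using a short conserved target, standards for each species and dilutions to check inhibition.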